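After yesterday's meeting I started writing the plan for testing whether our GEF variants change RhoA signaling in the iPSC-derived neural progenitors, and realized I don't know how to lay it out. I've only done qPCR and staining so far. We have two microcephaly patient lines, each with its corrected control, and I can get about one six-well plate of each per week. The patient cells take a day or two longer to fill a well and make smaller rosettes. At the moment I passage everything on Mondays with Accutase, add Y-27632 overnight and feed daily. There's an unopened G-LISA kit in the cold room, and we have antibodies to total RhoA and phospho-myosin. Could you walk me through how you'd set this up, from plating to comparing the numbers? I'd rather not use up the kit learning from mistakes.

I'd bank lysates first, matching density and Y-27632 washout, since both affect RhoA signaling.

1. Plate each patient line alongside its control, seeding patients more densely so both reach 70% on Friday. Remove Y-27632 on Tuesday.

2. Allocate three wells to G-LISA, one to a RhoA activator control and two to blots.

3. Practice first. Rinse cold, scrape into about 100 µl of kit buffer, clarify and snap-freeze aliquots within ten minutes. Save some to measure protein.

4. Use two strips to check linearity around 0.5 mg/ml, including blanks and the positive control.

5. Collect four weekly batches, ideally spanning independent differentiations, and assay together in duplicate at equal concentration.

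6. Subtract blanks, normalize to blotted total RhoA, and plot each batch's patient/control ratio separately for each pair. Check whether phospho-myosin agrees.

If RhoA looks normal but patient cells divide abnormally, repeat with G2-enriched wells alongside (pilot RO-3306, checking DNA content and survival), since unsynchronized lysates can hide changes confined to one phase.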